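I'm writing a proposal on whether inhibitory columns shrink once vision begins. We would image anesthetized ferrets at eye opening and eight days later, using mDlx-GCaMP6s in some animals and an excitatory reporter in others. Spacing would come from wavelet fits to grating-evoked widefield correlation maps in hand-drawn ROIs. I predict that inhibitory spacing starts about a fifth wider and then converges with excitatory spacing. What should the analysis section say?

Expect those numbers, but they would not demonstrate shrinkage. At eye opening, evoked interneuron maps give about the same wavelength as an ROI containing no pattern at all, roughly 0.9 mm. A shift from widespread activity to ordinary 0.8 mm modules could therefore pass for contracting columns.

Build the section around a baseline for every ferret. After broad filtering at 0.05–3.2 mm, fit maps from a seed grid using Morlet wavelets with k = 7, 24 orientations and 0.5–1 mm in 0.005 mm steps. Average within the animal. Then fill that animal's ROI with a constant correlation and fit it identically, making sure mean subtraction doesn't remove it. In each of your four groups, test real against baseline values in pairs, reporting both and a confidence interval for the difference.

Require visible repeating patches as well, supported by a nonlinear relation between correlation and distance. Acknowledge that animals, constructs and ROIs also differ between your cell types.

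Commit to comparing spacing only among groups that are patchy and distinct from baseline. Since the youngest inhibitory group is unlikely to qualify, reframe the aim as asking when evoked inhibitory activity becomes detectably modular.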